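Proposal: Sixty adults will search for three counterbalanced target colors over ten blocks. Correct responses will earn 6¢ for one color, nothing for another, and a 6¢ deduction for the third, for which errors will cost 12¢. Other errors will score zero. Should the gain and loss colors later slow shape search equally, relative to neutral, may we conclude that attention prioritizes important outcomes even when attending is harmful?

Review: The inference requires two conditions that push behavior in opposite directions, yet in both of these, success beats failure by the same margin. If learners judge an outcome against its alternative, as they probably do, such conditions teach the same habit. Here a correct response is worth 6¢ more than an error for either color. Attending is never harmful, and equal slowing is just what ordinary reinforcement would predict.

To support the claim, set all errors and timeouts to zero and attach the loss to correct responses. I suggest losing 10¢ on four fifths of correct loss trials and winning 10¢ on the rest, with the mirror image for gain. Participants told only that they can win or lose money mostly go on answering. Since they will be somewhat less accurate for loss, let the color with the fewest successes be the next target. Please also add a closing question about why money changed hands, and test whether those who mention color show more loss capture, as deliberate withholding would predict.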